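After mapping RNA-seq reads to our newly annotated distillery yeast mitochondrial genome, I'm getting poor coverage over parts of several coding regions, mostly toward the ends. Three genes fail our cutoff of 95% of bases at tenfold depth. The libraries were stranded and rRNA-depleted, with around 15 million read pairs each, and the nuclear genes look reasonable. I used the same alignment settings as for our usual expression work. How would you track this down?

I'd check the gene boundaries first. With a new annotation, low coverage at the ends of coding regions often means that the model runs beyond the real gene. Automated callers can extend starts to upstream in-frame ATA codons or misplace exons in COX1 and COB. Align the three proteins with curated S288C versions using translation table 3, then view the models and strand-specific coverage in IGV. If the weak stretches coincide with extensions or misassigned introns, correct the coordinates on that homology evidence and recalculate. If you find 5′ extensions and used MFannot with table 3, which lets it start at ATA, rerun with table 4 (`-g 4`) for coordinates and translate separately with table 3. That won't fix weak 3′ ends or intron errors.

If the models hold up, look at mapping. Align to the nuclear and your own mitochondrial assembly together, making sure a second mitochondrial reference isn't creating multimappers. Try one library with Bowtie2 in very sensitive local mode, and count depth without mapping quality or duplicate filters. Recovery suggests that your usual settings discard repetitive or highly duplicated reads. For genes with introns, allow noncanonical junctions or map to spliced coding sequences, since mitochondrial introns don't follow the nuclear GT-AG rule. Clipping or mismatches stacked at one position suggest an assembly error or missed junction, which your DNA reads can distinguish.

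The next candidate is the library. Very AT-rich fragments are lost during PCR, and coverage naturally tapers near transcript ends. Plot depth against GC content in 50-base windows. Dips that track AT content in every sample suggest bias, while a gene that is low throughout suggests too few mitochondrial reads, especially from glucose-grown cells. Good nuclear coverage excludes neither. Pooling libraries from the same strain may be enough to support the annotation. For new ones, grow on glycerol or ethanol and minimise PCR cycles.

If a region remains doubtful, run RT-PCR across it on DNase-treated RNA with a no-RT control, extending at about 60 to 65°C. An intact, conserved gene supported by DNA reads should be kept with a low-coverage note, without trimming it just to pass the cutoff.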